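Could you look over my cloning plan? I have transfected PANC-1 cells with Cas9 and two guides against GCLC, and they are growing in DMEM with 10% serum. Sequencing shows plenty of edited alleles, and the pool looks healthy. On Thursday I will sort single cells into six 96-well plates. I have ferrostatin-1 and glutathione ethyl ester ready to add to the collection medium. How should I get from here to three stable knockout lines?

Your healthy pool still contains wild-type cells, which partly support the knockouts until sorting separates them. GCLC-null pancreatic cancer cells die largely by apoptosis, so ferrostatin-1, though untested, is unlikely to suffice. Nor can you assume that the ester refills their glutathione pool.

1. Use medium with 3 mM plain reduced glutathione (0.92 mg/mL, freshly dissolved in water) and 100 µM β-mercaptoethanol (55 mM stock diluted 1:550). Include both, because glutathione alone supports a few days of growth but hardly any colonies.
2. Keep both present through sorting, expansion and routine culture. Starting now and refreshing every two to three days are sensible, untested precautions.
3. Keep small, late colonies, since knockouts lag even when supplemented.
4. Confirm clones by sequencing and immunoblotting. Expect their intracellular glutathione to stay depleted.

Results differ between laboratories, so check your first clone by withdrawing the supplements for 96 hours. Expect death without increased BODIPY C11 oxidation, partial rescue by 20 µM Q-VD-OPh and none by 10 µM vitamin E. If lipid peroxides rise and vitamin E rescues, add ferroptosis protection.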